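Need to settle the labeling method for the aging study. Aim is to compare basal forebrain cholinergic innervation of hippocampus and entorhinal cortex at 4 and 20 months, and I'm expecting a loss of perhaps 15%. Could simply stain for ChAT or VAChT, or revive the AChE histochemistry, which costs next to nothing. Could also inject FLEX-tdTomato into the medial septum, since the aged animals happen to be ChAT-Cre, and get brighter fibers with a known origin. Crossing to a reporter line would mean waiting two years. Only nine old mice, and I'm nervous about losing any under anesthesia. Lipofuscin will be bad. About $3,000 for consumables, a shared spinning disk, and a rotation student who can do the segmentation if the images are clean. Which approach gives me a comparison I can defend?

I'd use VAChT immunostaining. It needs no survival surgery and generally shows terminal fibers more crisply than ChAT. Injection variability and age-dependent viral expression could each exceed your 15% effect, and a septal injection would miss some diagonal band input. AChE is a useful cheap check on an adjacent series, but is less specific.

1. Check power first. With nine per group and 10% between-animal variation, you have roughly 85% power for a 15% loss, falling to about 50% with 15% variation. Add young mice, perhaps to 15, and name one or two primary regions in advance.

2. Match sex and genotype, since some ChAT-Cre lines alter VAChT expression.

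3. Pilot on spare tissue, including any old brain you can borrow. Fix identically in 4% PFA, cut 40 µm sections, and take every sixth from a random start. Titrate a knockout-validated antibody around 1:1000 for 48 hours at 4°C, with a far-red secondary.

4. Quench lipofuscin with TrueBlack in both groups, and mix ages in every staining batch. Include no-primary controls and record an empty channel to mask surviving granules.

5. Take 60x stacks at fixed settings and depth in defined layers. Have the student measure fiber length per volume on coded images, since length depends less on brightness than area fraction does. Validate against a few hand-traced fields from each age.

6. Measure regional volume too, because shrinkage can hide loss, and analyze with the mouse as the unit.

This should fit comfortably within $3,000. If the pilot images still defeat segmentation, switch to nickel-DAB with space-ball stereology, which is slower but avoids autofluorescence.

Reviewers may ask whether axons have gone or merely lost their marker. Agreement with ChAT on a second series strengthens your case, but report the result as loss of VAChT-positive fibers. The reporter cross is worth starting only if that distinction is central.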